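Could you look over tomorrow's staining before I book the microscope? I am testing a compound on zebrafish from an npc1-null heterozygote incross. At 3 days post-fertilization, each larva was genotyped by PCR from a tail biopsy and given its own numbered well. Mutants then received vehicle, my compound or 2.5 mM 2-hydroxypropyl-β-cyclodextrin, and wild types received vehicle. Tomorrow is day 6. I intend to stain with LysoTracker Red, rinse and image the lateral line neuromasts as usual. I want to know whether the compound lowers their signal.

Your plan is fine. The timing trouble with this dye arises when people use it to pick unknown mutants from a mixed clutch at day 3. Freshly stained siblings are then nearly as bright as mutants, so the larvae need about two hours in dye-free water before those with persistently bright olfactory placodes are chosen. Otherwise, siblings slip into the treatment groups and resemble rescues.

Your genotypes came from PCR, and each larva has had its own well since. The dye is not deciding which animals are mutants, so you can go straight to your usual readout.

1. Rinse the larvae twice in egg water, keeping each linked to its well number.
2. Stain for one hour in the dark with 1 µM LysoTracker Red DND-99, a 1:1000 dilution of 1 mM stock.
3. Rinse three times and anesthetize in 0.16 mg/ml tricaine.
4. Image on your normal schedule. Work in small, staggered batches containing all four groups, so that the delay after staining is comparable.
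5. Record the same neuromasts in each fish, using fixed settings that avoid saturation. Subtract background and average to obtain one value per larva, ideally without knowing its treatment.
6. Check the controls. Expect vehicle-treated mutants to be roughly one and a half times as bright as wild types, and cyclodextrin to bring them near normal. If that pattern is missing, troubleshoot before judging your compound.
7. Compare compound-treated mutants with vehicle-treated mutants, and report the difference with a confidence interval.

If the signal falls, describe it as reduced LysoTracker staining in neuromasts. These organs touch the bathing water directly, so they can respond even when the rest of the animal gains nothing. Any claim about the liver or survival would need its own measurements.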